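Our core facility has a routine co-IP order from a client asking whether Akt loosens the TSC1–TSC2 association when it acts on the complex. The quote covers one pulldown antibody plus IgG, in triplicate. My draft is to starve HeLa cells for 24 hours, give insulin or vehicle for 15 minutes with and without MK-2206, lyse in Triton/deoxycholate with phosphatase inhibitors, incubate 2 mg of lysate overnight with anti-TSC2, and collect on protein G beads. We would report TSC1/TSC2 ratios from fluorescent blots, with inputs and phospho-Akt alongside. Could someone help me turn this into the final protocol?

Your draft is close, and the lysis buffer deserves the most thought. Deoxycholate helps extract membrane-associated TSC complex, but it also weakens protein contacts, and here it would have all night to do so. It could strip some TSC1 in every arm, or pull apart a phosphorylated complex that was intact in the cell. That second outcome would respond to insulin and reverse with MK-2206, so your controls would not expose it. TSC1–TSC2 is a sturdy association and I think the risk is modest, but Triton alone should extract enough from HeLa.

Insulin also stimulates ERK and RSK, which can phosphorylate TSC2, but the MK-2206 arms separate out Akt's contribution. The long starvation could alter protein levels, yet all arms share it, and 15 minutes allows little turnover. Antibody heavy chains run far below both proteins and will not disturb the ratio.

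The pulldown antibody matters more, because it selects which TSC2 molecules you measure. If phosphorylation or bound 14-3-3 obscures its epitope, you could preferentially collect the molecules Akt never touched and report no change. Even an unbiased antibody leaves the question of whether the molecules of interest are common enough to move the average. The client is asking about complexes while Akt acts on them, and enzymes tend to engage few substrate molecules at a time. A large change in that minority could vanish among all the other TSC2. Blotting for phospho-TSC2 would not help, since the phosphate can remain after Akt has left.

For the final protocol, replace anti-TSC2 with pan-Akt, retaining the four treatments, IgG, inputs and triplicates. Because recovery may be low and deoxycholate could reduce it, pilot 2 mg in your buffer and require TSC1 and TSC2 signals above IgG, trying Triton alone if they are missing. Quantify all three proteins in the eluates. An insulin-induced fall in TSC1/TSC2 with steady TSC2/Akt, blocked by MK-2206, would indicate altered composition of the bound pool. Tell the client that this fits loosening, although preferential binding to TSC1-free TSC2 could look the same.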